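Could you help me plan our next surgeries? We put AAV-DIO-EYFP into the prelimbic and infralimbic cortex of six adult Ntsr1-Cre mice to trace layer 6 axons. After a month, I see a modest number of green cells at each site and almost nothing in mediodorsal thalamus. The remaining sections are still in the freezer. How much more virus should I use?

Most people would raise the dose, but your injections may have worked. Labs get mixed prefrontal results. GN220 can label just a few layer 5a neurons that densely innervate accumbens, whereas a line listed as GN209 can label mostly layer 6 corticothalamic neurons. Ask which founder you have, though its role is untested, and check your stored sections. Immunostain EYFP, counterstain with calbindin, Ctip2 and FoxP2, count cells by layer, and image accumbens alongside thalamus. Somata between the calbindin and Ctip2 bands, with accumbens axons, indicate layer 5a. In that case, try FoxP2-Cre for layer 6.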